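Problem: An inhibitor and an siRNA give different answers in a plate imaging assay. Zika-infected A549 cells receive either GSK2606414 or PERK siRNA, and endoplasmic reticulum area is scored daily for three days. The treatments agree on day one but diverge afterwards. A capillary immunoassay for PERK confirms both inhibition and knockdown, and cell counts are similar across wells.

Possible cause: The compound may also be lowering IRE1α phosphorylation. In this cell and virus pairing, a partial decrease can appear at 48 and 72 hours with none at 24. An assay for PERK alone misses it on any instrument.

Check: Run phospho-IRE1α, total IRE1α, PERK and a loading control for every imaging day, using mock and infected wells with and without drug. Verify the capillary peaks with thapsigargin-treated cells. Take R as phospho-IRE1α peak area divided by total IRE1α peak area, and calculate percent inhibition as 100 × (1 − R with drug / R with vehicle). Examine totals separately, and test paired log ratios from at least three independent experiments. Do not substitute ATF4 staining or XBP1 qPCR, because those signals subside while the sensors stay phosphorylated.

Action: If IRE1α is affected, run a dilution series on an affected day and read both sensors. There may be no concentration that blocks only PERK. In that case, report both effects and give the knockdown more weight, ideally backed by an unrelated inhibitor.

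Limits: This pattern has little replication, and it could reflect off-target action or crosstalk. It does not establish reduced IRE1α nuclease activity.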